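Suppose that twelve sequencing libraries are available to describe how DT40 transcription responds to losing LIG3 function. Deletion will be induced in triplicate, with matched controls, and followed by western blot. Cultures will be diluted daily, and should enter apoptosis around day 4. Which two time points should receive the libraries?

The choice rests on a marker, and markers can persist where competence is lacking. Pancreatic progenitors, for instance, can carry the accepted identity proteins yet produce hardly any insulin-making cells. Here, a lingering band would make early samples seem undepleted, and the libraries would be spent on profiling cell death.

For unknown reasons, LIG3 activity in DT40 extracts can collapse by days 2 to 3 while the band stays. Laboratories disagree, so check with a daily pilot measuring apoptosis and ligation. Incubate 0.5 to 2 µg of whole-cell extract with 50 ng of cohesive-ended linear plasmid for an hour at 25°C. Joining chiefly measures LIG3, although LIG1 and LIG4 sustain repair in cells. Assign the libraries to times after joining bottoms out but before apoptosis increases, usually days 3 and 3.5, regardless of the band.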